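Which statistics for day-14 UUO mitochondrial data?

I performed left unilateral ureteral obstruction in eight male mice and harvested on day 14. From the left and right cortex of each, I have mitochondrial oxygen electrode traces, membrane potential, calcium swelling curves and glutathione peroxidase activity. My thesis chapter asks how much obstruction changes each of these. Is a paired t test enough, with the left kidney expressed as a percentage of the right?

Run another cohort with sham-operated mice alongside the obstructed ones, and use the shams as your reference. The right kidney has spent two weeks doing extra filtration in an injured animal. Its ADP-stimulated respiration on succinate can fall by something like half, so setting it to 100% could conceal a large effect.

1. Match the shams for age, sex, strain and time since surgery. Prepare sham, contralateral and obstructed samples side by side, and load equal protein concentrations.
2. Calculate confidence intervals for obstructed − sham, contralateral − sham and obstructed − contralateral, pairing only the last. That last contrast is the first minus the second, which is why shared damage disappears from it.
3. Decide beforehand what difference would matter. Call the right kidney normal only when its interval against sham excludes a difference that large. A nonsignificant test is insufficient.
4. Make that judgment separately for each endpoint, and use both pyruvate plus malate and succinate plus rotenone. Pyruvate respiration and steady membrane potential can look fine despite other defects. Glutathione peroxidase may rise only on the right, creating an apparent deficit on the left.
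5. Present unscaled absorbance at 520 nm together with the calcium response, (initial − final)/initial. Mitochondria that start out swollen may have little response left, and scaling hides their low baseline.
6. Include EGTA and cyclosporin A controls to test whether low absorbance reflects permeability transition. Buffers can contain stray calcium, and purity also changes scattering. Compare mitochondrial recovery, though matching yields do not prove health.

Your current data still give a valid comparison between sides. Wherever you detect no difference, explain that neither kidney or both could be affected.

The evidence for contralateral impairment is limited to a few isolated preparations under narrow conditions. It does not show equal damage, swelling in vivo or a mechanism, so let your own shams establish its size.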